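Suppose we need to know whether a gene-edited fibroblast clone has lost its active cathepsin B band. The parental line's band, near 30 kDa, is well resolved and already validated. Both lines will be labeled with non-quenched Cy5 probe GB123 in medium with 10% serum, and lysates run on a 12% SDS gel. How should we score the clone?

The reagent has parts besides the one of interest, and these can generate effects of their own. In fly muscle, the driver used to express a transgene can itself alter synaptic responses.

Here, serum albumin takes up label without the warhead. Its band near 66 kDa survives SDS-PAGE and is strong with both GB123 and the inactive amide analog, though weak with the quenched probe. To mislead, however, it must enter the measurement, as it does in a lane total. This question concerns one established band far below it, which albumin can neither supply nor hide.

Score the clone in the ordinary way. Load equal protein beside the parental sample, scan at the same settings, and report whether the cathepsin B band is present or undetectable.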